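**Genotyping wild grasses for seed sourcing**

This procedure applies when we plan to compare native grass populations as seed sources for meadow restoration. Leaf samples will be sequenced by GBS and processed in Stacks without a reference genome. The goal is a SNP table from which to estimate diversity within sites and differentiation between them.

1. Run ustacks on each plant and add its identifier to every consensus sequence, so that tags remain traceable.
2. Combine these sequences in an artificial FASTQ file and rerun ustacks with -m 1, which admits sequences seen only once. This replaces cstacks, which quietly overlooks shared tags in some plant datasets, occasionally the majority.
3. Try -M 2 -N 4 first for variable grasses, or one mismatch for uniform selfers. In polyploids, adjust until alleles merge without joining subgenome copies.
4. For each new species, also try cstacks at matching settings on your deepest and most divergent plants, because the loss is not universal. If ustacks adds many tags, check them for repeats and surplus heterozygotes.
5. Keep tags occurring in at least 70% of plants, so that sites are compared at common loci.
6. Search these against themselves with blastn and retain one from each group that is 98% identical or more, because redundant tags cost you SNPs.
7. Align all reads to this reduced set, and use its SNPs to compare the seed sources.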